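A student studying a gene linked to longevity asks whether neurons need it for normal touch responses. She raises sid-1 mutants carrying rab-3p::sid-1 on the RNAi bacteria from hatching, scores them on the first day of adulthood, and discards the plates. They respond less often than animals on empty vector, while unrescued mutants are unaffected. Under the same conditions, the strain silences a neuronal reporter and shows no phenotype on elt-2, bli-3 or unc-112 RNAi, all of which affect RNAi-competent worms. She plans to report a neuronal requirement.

**Question 1. When can this kind of strain point to the wrong tissue, and does that apply here?**

Trouble arises when an experiment extends into ages at which the promoter has lost its specificity. Transgenes driven by *rab-3* can begin expressing in the intestine at about adult day 5. A lifespan or late-life effect may then come from neurons, intestine or both, unless specificity has been verified in old animals.

Her experiment ends on adult day 1. Expression that begins several days later cannot have caused a phenotype she has already scored. The gene's link to longevity makes no difference, because what counts is the period between the start of RNAi and the measurement.

**Question 2. How should she analyze the experiment?**

She should proceed in the ordinary way. First, she calculates the fraction of touches that each worm responds to, ideally from scoring done blind to treatment. Second, she compares target RNAi with empty vector in the rescued strain across independent repeats, reporting the difference and its uncertainty. Third, she compares that difference with the one in unrescued mutants, to establish that the effect depends on the transgene.

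Finally, she reads her tissue controls. Reporter silencing shows that RNAi works in neurons. The absence of *elt-2*, *bli-3* and *unc-112* phenotypes argues against substantial silencing in intestine, hypodermis and muscle, respectively, and the RNAi-competent worms show that those bacteria were effective. These controls cover the same stretch of life as her experiment, so they are the appropriate ones.

**Question 3. What can she conclude?**

She can report, as planned, that the gene is required in neurons for normal touch responses in young adults. The knockdown ran from hatching, so the requirement could be in neuronal development or in mature function. She has no need to image aged worms, measure late silencing or build an intestinal RNAi strain to support this claim.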